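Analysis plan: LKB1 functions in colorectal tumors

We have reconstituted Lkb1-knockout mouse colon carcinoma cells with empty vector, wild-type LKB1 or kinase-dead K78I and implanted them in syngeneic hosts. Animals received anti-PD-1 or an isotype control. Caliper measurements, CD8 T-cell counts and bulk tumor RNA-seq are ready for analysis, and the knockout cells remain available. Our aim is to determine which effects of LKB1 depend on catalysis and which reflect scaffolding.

Add a D194A arm, with concurrent controls and matched protein levels, before assigning anything to scaffolding. D194A is inactive, whereas K78I reportedly retains about 10% activity. K78I can look null for growth yet restore anti-PD-1 sensitivity and nearly normal transcription, while D194A leaves transcription resembling the knockout.

We will compare phospho-SIK in each line with empty vector, diluting wild-type lysate into knockout lysate to confirm detection below 10% of normal.

Each endpoint will receive its own rescue fraction, (mutant − vector)/(wild type − vector). For RNA-seq, we will use log expression of genes that wild type clearly changes. Responses can saturate, so these fractions do not estimate enzyme activity.

Rescue by K78I alone will suggest a low activity requirement, rescue by neither mutant a higher one, and rescue by both kinase independence. Any mutant that fails will be checked for normal localization and partner binding.

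Evidence for a low threshold is less direct for immunotherapy than for transcription, so D194A tumors will also receive anti-PD-1. Interim reports will call K78I hypomorphic and leave scaffolding unresolved.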